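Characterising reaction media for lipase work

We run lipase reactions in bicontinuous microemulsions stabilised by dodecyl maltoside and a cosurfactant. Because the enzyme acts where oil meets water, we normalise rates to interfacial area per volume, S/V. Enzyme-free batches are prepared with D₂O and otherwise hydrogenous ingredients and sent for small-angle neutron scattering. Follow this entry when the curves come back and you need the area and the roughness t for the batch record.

1. Fit I = Kq⁻⁴exp(−q²t²) after subtracting an independently measured background. Treat the result cautiously, because maltoside headgroups may add intensity that shrinks t and enlarges S/V.
2. Graph q⁴exp(q²t²)I against q, since only a plateau supports the model.
3. Evaluate (d/2)(S/V)/[φ(1−φ)], with d the peak-derived period and φ the oil fraction of oil plus water. Results well beyond 6–7 suggest excess area, which would understate rates per area.
4. Record both values as apparent if there is a plateau. Otherwise leave them out and record d, which does not depend on the tail.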